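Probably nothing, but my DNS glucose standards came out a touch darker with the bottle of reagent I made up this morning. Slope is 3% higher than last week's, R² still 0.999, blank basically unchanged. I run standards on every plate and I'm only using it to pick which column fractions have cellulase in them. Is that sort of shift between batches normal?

Yes, that's normal. A 3% change in slope is well within the usual variation between batches of DNS, and with the same blank and an R² of 0.999, your new bottle is fine. Small differences in weighing, heating time or pipetting can each move the colour that much.

Since you run standards on every plate, the shift is already accounted for, and it won't change which fractions you pick. Keep the bottle tightly capped and dark at room temperature, and carry on.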